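A hasty reader of a visual neuron's response to flickering bars might conclude that its inputs all view similarly sized patches of the scene. But each bar excites many overlapping inputs, and their sum conceals the differences until they are mapped individually. Any pooled signal can bury what distinguishes its contributors.

**Exercise**

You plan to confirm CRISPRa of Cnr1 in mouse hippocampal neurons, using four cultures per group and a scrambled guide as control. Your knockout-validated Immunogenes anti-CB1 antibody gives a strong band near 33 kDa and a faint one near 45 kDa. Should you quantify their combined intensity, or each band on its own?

**Solution**

The bands correspond to the inputs, and their combined intensity to the neuron's response. If only one band grows, the other dilutes the change. Tripling a band that supplies 20% of the signal lifts the total just 1.4-fold, so good activation looks poor.

Measure them separately. With this antibody, the 45 kDa band can rise two- to fivefold while the 33 kDa band barely moves. Knockout validation shows only that a band needs the gene. Name the upper band as your primary readout beforehand, find each band's linear range by diluting lysate, and divide each loading-normalised signal by its own control mean. Results vary between labs, so check the pattern in your cultures and report both ratios.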